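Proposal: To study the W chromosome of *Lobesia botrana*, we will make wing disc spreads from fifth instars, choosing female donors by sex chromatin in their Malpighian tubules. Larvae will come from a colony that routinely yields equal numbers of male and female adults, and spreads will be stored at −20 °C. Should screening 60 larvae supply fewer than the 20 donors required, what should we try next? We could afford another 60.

Review: A real scarcity of females is the natural worry, but the colony's balanced adult output argues against it.

More relevant is that your screen rejects everything lacking a visible indicator, and the indicator is only one state of the thing you want. A chromosome can remain present while its packing changes with age. A screen applied after such a change throws out good material, and enlarging it throws out more.

A poor yield would therefore suggest that usable females were going into the bin as males. In *L. botrana*, the W body is distinct in the third instar, yet tiny or absent in the highly polyploid nuclei of the fifth. Active transcription on the W is a possible, unproven explanation. Whatever the reason, good staining and no body do not add up to a male at this stage.

Before paying for more larvae, change how you select them, preferably from the outset. Third instars would score more clearly, but you want well-grown wing discs, so keep the fifth instars and examine the gonads while each is open. Make spreads from every larva with ovaries, whatever its tubule nuclei show.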